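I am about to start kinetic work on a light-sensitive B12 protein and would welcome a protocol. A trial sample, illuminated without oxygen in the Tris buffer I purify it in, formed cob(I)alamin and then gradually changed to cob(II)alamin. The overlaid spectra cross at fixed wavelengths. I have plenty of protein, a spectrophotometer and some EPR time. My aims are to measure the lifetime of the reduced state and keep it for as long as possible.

A Co(I) lifetime belongs to the protein and its solution together. In CarH, anaerobic conversion to Co(II) runs to completion within an hour or so in Tris and takes longer in phosphate, even though Tris is the weaker proton donor. Your fixed crossing points suggest one species becoming another, but say nothing about what drives the change. Simply timing it in your purification buffer could understate what the protein can do.

Begin by replacing that buffer with 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, a sensible though unoptimised recipe. Use a column or several rounds of dialysis, as dilution leaves appreciable Tris behind.

Next, measure this sample alongside one in Tris. Keep pH, ionic strength, temperature, degassing and illumination alike, so that any difference can be assigned to the buffer. These first two steps matter most.

In each, watch Co(I) fall at 388 nm and Co(II) rise at 475 nm. Provided the decay is exponential, fit A(t) = A∞ + ΔA·exp(−kt). The half-life is ln(2)/k.

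Should the rates disagree, vary the Tris concentration or put some back into the phosphate sample. Faster decay with more Tris points to that component.

Then use your EPR time on aliquots frozen through the reaction. Co(I) gives no signal, so you should see Co(II) emerge in step with the optical change. If it persists, a substantial leak is unlikely, because air would carry it on to Co(III), absorbing at 352–359 nm. Trace oxygen remains possible, and no buffer will rescue an aerated sample.

Finally, write the buffer, its concentration, the pH and the temperature next to every lifetime, and regard even the phosphate figure as a lower bound. The effect is known only for CarH, its mechanism is unresolved, and there is no general correction factor. Your own comparison will show how much time you gain.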